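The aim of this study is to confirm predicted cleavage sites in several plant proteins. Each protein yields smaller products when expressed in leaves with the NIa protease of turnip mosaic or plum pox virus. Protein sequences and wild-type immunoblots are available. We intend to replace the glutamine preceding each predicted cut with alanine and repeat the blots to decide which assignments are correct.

A quick reading would reject a correct site whenever its mutant was still cut. Yet the substitution may itself create a site. When P5 and P4 are both valine, the introduced alanine can become P1′ for cleavage one residue upstream, giving fragments that look unchanged.

Before cloning, we will therefore examine each mutant from P8 to P3′, moving the cut up to two residues either way. A shifted register counts as suspect if it places valine at P4 and alanine, glycine, serine or threonine at P1′, regardless of P1. Where the upstream register fits, we will add a mutant with alanine at both P2 and P1 and repeat the scan. Proteins with no suspect register will keep the single substitution.

All variants will carry tags at both ends and run beside wild type with active and inactive protease. Only loss of fragments will count as protection. Support for the double substitution is slight and does not extend to plum pox protease, so each enzyme will be assessed separately. Shifts will be reported as inferred unless mapped by terminal sequencing or mass spectrometry.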